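A hasty reader of platelet tests might conclude that adding calcium weakens the response to the activator TRAP. It apparently does in freshly drawn citrated blood, but after half an hour's rest, calcium outperforms plain saline. The reason is unknown, and either time alone gives an incomplete ranking.

Certain fungal enzymes invite the same mistake. Their usual partner, glutathione, helps some to cleave a test compound and stops others, probably by getting in its way. In both cases, what looks like a candidate's merit depends on how well the test condition suits it.

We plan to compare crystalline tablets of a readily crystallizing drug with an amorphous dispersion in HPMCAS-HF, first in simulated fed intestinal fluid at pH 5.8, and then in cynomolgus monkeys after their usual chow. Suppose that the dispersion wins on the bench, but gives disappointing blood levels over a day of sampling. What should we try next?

The two tablets are being ranked, like the diluents or enzymes, and the fixed condition is pH. Bench and animal may simply be running different contests. A fed monkey's intestine reportedly ranges from about pH 5 to 6, and this polymer's good release at 5.8 can conceal a steep fall at 5.0–5.5. The drug probably crystallizes while it waits, so higher pH downstream may not rescue it. Blaming the molecule now could waste a useful drug.

Repeat the bench comparison at pH 5.0, 5.5, 5.8 and 6.0, for five hours at 75 rpm, loading at least twice the drug's crystalline solubility in each medium. Examine the leftovers by X-ray diffraction. Poor acidic release with crystals in the matrix would point to lower, much later absorption. Test that with a fed/fasted crossover of both tablets, sampled to 48 hours.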